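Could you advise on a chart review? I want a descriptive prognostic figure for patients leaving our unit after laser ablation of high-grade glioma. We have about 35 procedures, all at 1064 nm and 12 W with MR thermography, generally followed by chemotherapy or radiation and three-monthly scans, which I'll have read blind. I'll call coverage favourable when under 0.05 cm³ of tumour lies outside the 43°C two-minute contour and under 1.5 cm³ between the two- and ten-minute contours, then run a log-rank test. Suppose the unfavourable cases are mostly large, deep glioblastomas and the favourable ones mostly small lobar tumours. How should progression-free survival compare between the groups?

If this review misled despite blinded reading and consistent thermography, the likeliest place would be the interpretation of the coverage label. Large, deep glioblastomas are harder to cover and tend to progress sooner regardless of ablation. Size, location and grade, along with age, performance status and later treatment, could explain much or even all of the difference. That would undermine a claim that better coverage delays progression. The stated aim, however, is to describe the outlook for patients leaving this unit, and a marker can be prognostic because it reflects tumour burden and difficulty. Here those features reinforce the expected ordering.

Blinding also cannot prevent a reader from mistaking treatment effects for progression. Ablated lesions often enlarge and enhance in the first weeks to months, and radiation can cause pseudoprogression. To reverse the result, false calls would have to fall heavily on the small, well-covered tumours. That is unlikely, particularly with a post-ablation baseline and confirmation on subsequent scans. Three-monthly imaging will coarsen the dates in both groups without being likely to change their order.

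A nonsignificant test is a more plausible disappointment. With roughly 25 events and balanced groups, a hazard ratio of about three is needed for 80% power. Groups this different could reach that, but a real twofold difference could easily miss significance.

Progression-free survival should be longer with favourable coverage, with the unfavourable curve falling earlier and its median probably shorter by several months. The planned comparison suits the descriptive purpose. It should show Kaplan–Meier curves timed from ablation, counting each patient once, with numbers at risk, medians and confidence intervals, and each group's size, depth and grade alongside. The figure will describe prognosis in this unit's case mix, without measuring how much benefit fuller ablation itself provides.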